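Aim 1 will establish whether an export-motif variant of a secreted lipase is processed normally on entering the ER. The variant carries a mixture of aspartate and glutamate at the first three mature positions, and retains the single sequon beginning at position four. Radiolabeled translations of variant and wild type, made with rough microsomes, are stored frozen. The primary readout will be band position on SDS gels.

We will score glycosylation separately from cleavage, because acidic residues in this interval can abolish the former alone, even with the sequon preserved. Wild type can be glycosylated despite neighboring co-translational receptor binding.

Each construct will run beside its asparagine-to-glutamine derivative on an extended gel after proteinase K treatment. We will call the variant cleaved but unglycosylated if it matches both derivatives, lies one glycan (2–3 kDa) below wild type, and is unmoved by Endo H that shifts wild type. Neither outcome is presumed, as evidence is slight and inconsistent across laboratories and acidic substitutions.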